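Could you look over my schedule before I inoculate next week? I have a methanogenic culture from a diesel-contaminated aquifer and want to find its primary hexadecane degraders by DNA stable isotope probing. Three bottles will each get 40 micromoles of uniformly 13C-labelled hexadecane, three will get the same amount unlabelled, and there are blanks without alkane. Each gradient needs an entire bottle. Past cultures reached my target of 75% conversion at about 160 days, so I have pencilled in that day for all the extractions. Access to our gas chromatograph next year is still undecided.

The main change I recommend is to let the labelled bottles have their own, later schedule. Cultures on nearly pure 13C hexadecane can take roughly one and a half times as long as usual, which neither your records nor the small ordinary isotope effect would predict. Extracting everything on day 160 could leave you with too little labelled DNA and communities at different stages.

1. Set T to 160 days, and keep space and staff available until 2T, or day 320.

2. Express progress as conversion. Each mole of hexadecane can yield 12.25 moles of methane, so divide blank-corrected methane by 490 micromoles. Your target is about 368 micromoles above the blank.

3. If you get regular instrument access, follow methane in both treatments and harvest each when it reaches that target, even if they finish months apart.

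4. If you must commit to dates, sacrifice bottles singly. Take controls on days 144, 160 and 184, corresponding to 0.9T, T and 1.15T. Take labelled bottles on days 168, 224 and 272, corresponding to 1.05T, 1.4T and 1.7T. The earliest covers a culture that keeps its normal pace. You lose same-day replication but improve your chance of a usable pair.

5. Arrange a methane or residual hexadecane measurement for every harvested bottle before DNA extraction. Pair bottles by conversion. A labelled bottle from day 224 could well belong with the control from day 160.

6. Accept a candidate degrader only if it is enriched in heavy fractions relative to that matched control. Be cautious with bottles that have plateaued, because cross-feeding spreads label to other organisms.

The evidence for this delay is limited, its cause is unknown, and it does not appear with every substrate. My multipliers are planning estimates to replace with your own timings. If your two methane curves prove to coincide, a common harvest day is fine.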